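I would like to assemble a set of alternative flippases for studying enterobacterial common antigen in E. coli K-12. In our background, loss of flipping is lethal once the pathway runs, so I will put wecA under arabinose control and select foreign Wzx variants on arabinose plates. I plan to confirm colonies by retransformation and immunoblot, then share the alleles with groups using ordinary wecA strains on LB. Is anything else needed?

Growth with an induced initiating enzyme shows that a flippase is adequate under that induction, in that medium. It need not carry over. In serotype 2 pneumococcus, most confirmed Cps23BJ variants selected with induced entry fail with native entry. The rate for K-12 is not established, but you have the same lethal block and the same kind of switch, and both your checks stay on arabinose. Add a retest before sharing anything.

Give a strain with native wecA, otherwise matching your background, an inducible copy of wzxE. Keep it on while installing each variant at the wzxE locus. Spot serial dilutions on LB with and without inducer, next to WzxE and unmutated foreign Wzx controls. If a variant grows uninduced, delete the inducible gene so that leakage cannot explain the result, then repeat the growth test and blot.

Distribute those that pass as replacements, including modest producers, and list the remainder as rescuing only under the arabinose selection conditions.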